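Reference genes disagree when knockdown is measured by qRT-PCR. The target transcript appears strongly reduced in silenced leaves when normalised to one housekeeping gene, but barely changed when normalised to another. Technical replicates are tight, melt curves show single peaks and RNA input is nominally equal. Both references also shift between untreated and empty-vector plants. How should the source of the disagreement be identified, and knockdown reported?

Most likely, infection is altering at least one reference, so trust neither yet.

1. Compare raw Cq values between silenced and empty-vector plants. A reference that rises with silencing exaggerates knockdown, while one that falls hides it. If all genes shift together, check RNA integrity and fluorometric concentration.
2. Run no-RT controls and dilution series to exclude genomic DNA, inhibition and efficiencies outside 90 to 110%. Keep target primers outside the VIGS insert.
3. Test four or five further candidates, such as PP2A, CAC and TIP41, across all treatments, ranking them with geNorm and NormFinder.

Normalise to the geometric mean of the best two or three. Report knockdown against matched empty-vector leaves, with confidence intervals from at least three biological replicates. If nothing is stable, show both normalisations and call the knockdown unconfirmed.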